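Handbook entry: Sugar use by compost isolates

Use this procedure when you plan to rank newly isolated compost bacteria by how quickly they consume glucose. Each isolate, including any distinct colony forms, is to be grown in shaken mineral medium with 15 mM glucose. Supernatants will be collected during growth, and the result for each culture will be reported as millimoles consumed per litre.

Glucose can vanish from a medium while its carbon stays there. In shaken, citrate-supplemented RPMI, *Burkholderia pseudomallei* temporarily leaves roughly 30–90% of its glucose outside as gluconate. Whether your isolates do likewise needs testing.

1. Sample the starting medium, then supernatants when glucose is about half gone and nearly gone. A late endpoint can miss a temporary product.
2. Assay glucose, gluconate and 2-ketogluconate, whatever the genome suggests. Gluconate can appear without an annotated glucose dehydrogenase.
3. Include every colony form, since matching glucose curves can conceal very different gluconate levels.
4. Where gluconate explains a meaningful share of the missing sugar, follow both over time. Calculate net consumption in mM as starting (glucose + gluconate) minus current (glucose + gluconate), because carbon left in the medium is unconsumed.
5. If 2-ketogluconate appears, first try adding it to the sum, bearing in mind that this correction is of unproven accuracy.

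Use glucose loss where both acids are negligible, and rank the other cultures on the fall in their sum.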